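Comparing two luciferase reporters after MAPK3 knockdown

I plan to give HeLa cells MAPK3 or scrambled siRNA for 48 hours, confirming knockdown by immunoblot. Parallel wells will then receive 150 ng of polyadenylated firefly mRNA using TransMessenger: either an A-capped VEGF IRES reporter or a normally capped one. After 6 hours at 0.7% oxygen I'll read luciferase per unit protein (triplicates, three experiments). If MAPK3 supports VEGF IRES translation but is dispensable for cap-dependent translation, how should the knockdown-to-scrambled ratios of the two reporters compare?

The knockdown-to-scrambled ratio should be clearly below 1 for the VEGF IRES reporter and close to 1 for the normally capped reporter. Dividing the first ratio by the second should therefore give a value below 1. Its size depends on how complete the knockdown is and how strongly the IRES relies on MAPK3.

The A-cap protects the 5′ end but is not recognized by eIF4E, so that reporter depends on cap-independent initiation through the VEGF sequence. Removing a factor that supports this route lowers its output. The normally capped mRNA recruits ribosomes through eIF4E, which on your hypothesis continues without MAPK3. Delivering mRNA directly also avoids the cryptic promoters and splicing that complicate DNA-based IRES reporters.

Hypoxia itself dampens cap-dependent translation, so you might wonder whether it will pull the capped ratio down too. However, knockdown and scrambled wells spend the same 6 hours at 0.7% oxygen, so that suppression cancels unless MAPK3 alters it, which your premise excludes. The difference in absolute brightness between the reporters cancels as well, because each is compared with its own control. Normalizing to protein allows for modest differences in cell number, and any general change in mRNA delivery would move both ratios together.

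Average the triplicates, calculate both ratios within each experiment, and compare their logarithms as three pairs. As an illustration, 0.5 for the IRES and 1.0 for the capped reporter would fit your hypothesis.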